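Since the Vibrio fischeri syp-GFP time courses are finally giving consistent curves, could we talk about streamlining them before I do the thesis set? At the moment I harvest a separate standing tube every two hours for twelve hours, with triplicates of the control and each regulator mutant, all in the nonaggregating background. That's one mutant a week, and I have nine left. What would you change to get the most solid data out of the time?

First, if your nonaggregating background is a syp deletion, check it before committing the thesis set. Blocking SYP synthesis can give a regulator an effect on the syp promoter that nearly vanishes in matrix-producing cells, so sharing the deletion with the control doesn't cancel it. This may not hold for your regulators, so run the control and a finished mutant in both backgrounds together, in standing tubes. Homogenize whole cultures, and use total protein or single-cell microscopy if clumps spoil the OD.

Then I'd stop doing one mutant a week and run all nine together with the control, using one culture each on three or four separate days. That gives you independent replicates and direct comparisons between mutants. Use your existing curves to choose three times, covering the rise, the peak and a late point. That is 30 tubes a run, plus a second control series and promoterless blanks, so you could finish one background in about two weeks.

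Start each run from fresh colonies, match the starting ODs and randomize rack positions. Keep sacrificing separate tubes, since resampling disturbs the oxygen gradient, but read them together in a black, clear-bottomed plate at 200 µl per well. If medium fluorescence is high, wash into saline with about 2% NaCl. Give every sample the same time in air before reading, because GFP needs oxygen to mature.

If curve shape matters for every mutant, growing them in a plate reader is the better alternative. Read every 20 to 30 minutes at your usual temperature, without shaking and with water in the outer wells. Aeration will differ, so first check that the control and one finished mutant reproduce their tube results. Otherwise, save full tube courses for mutants whose timing looks unusual.

Choose your main measure beforehand, such as background-corrected GFP per OD at the control's peak. Analyze log values with day as a block and Dunnett's comparisons against the control. Plot fluorescence against OD too, so that slow growth doesn't pass for altered regulation.

I'd spend the saved weeks comparing each mutant in both backgrounds at the peak, and base conclusions about normal biofilms on the syp-intact strains. Start building those now.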